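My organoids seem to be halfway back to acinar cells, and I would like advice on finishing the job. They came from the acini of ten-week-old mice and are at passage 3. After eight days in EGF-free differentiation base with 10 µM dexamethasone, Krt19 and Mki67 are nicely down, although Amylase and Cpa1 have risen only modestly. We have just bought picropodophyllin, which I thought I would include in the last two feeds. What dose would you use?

Use 0.2 µM, but put it in the first two feeds, and stop the dexamethasone when you stop the picropodophyllin. Each helps duct-like cells begin the transition and then gets in their way. Beyond day 4, dexamethasone depresses Amylase and Cpa1, and picropodophyllin depresses at least Amylase. Your Krt19 and Mki67 would look just as encouraging whether or not maturation was being held back.

For the next plate, give both on days 0 and 2, keeping dexamethasone at 10 µM. On day 4, remove all the medium and feed plain base. Repeat that on day 6 and harvest on day 8.

Include untreated wells and wells that keep both drugs, and take RNA at the start, the switch and the end. Induction of Fkbp5, Tsc22d3 and Sgk1 on day 4 confirms that the steroid worked. Judge success by a steep late increase in Amylase and Cpa1, supported by compact, grape-like organoids that release amylase with ceruletide.

Do not expect full restoration. The evidence on the size of the gain is thin, so repeat the comparison with several mice.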